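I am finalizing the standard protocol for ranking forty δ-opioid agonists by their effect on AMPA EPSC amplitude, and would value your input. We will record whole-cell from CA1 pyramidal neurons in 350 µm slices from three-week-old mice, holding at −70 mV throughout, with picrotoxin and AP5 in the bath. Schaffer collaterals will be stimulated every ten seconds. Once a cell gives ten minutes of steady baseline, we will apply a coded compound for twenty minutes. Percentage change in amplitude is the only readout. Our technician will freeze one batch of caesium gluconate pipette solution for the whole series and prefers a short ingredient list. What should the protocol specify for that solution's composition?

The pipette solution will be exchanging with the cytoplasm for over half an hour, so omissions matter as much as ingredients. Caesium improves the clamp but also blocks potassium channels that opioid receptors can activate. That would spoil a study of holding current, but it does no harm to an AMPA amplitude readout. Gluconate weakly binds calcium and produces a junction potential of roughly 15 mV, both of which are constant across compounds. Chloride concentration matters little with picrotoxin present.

Once the membrane ruptures, small molecules diffuse into the pipette. ATP and GTP leave, and must be replaced to sustain G protein signalling. Spermine leaves too, lifting its block of calcium-permeable AMPA receptors. Would your steady baseline expose a change of that kind? It need not, because a cell that has finished changing is also steady, and any drug effect requiring the lost molecule would already be gone.

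At −70 mV, with mostly GluA2-containing receptors, you would reasonably expect this to be negligible. Only experimental evidence, and little of it as yet, suggests otherwise: without spermine, EPSCs can grow two- to threefold early on, after which δ agonists may add nothing. With it, enhancement tends to survive. Findings vary between laboratories, so verify this in your slices.

Specify, in mM, 105 caesium gluconate, 30 CsCl, 10 HEPES, 8 NaCl, 0.2 EGTA, 4 MgATP, 0.3 NaGTP, 7 disodium phosphocreatine and 0.1 spermine, at pH 7.4. Spermine stays however short the list, since washout risks flattening the ranking. In the first few cells, confirm that amplitude holds from break-in to fifteen minutes and that a reference δ agonist increases it.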